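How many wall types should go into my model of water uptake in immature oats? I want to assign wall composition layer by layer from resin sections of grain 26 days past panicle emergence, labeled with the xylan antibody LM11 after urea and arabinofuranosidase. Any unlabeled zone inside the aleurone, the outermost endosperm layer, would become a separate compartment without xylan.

**Best answer:** Your model would gain a xylan-free shell that the grain doesn't have. In such oat sections, three to four layers inside the aleurone look nearly empty after arabinofuranosidase, although LM11 labels them strongly after alkali.

Substitute 0.05 M NaOH for the enzyme, allowing 90 minutes at room temperature, and wash to neutral. On a duplicate, confirm that xylanase (1 mg/mL for an hour, before blocking) abolishes labeling. Compare pretreatments afresh for other stages or cereals. Brightness needn't reflect amount, so use the confirmed map only to assign where xylan occurs.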